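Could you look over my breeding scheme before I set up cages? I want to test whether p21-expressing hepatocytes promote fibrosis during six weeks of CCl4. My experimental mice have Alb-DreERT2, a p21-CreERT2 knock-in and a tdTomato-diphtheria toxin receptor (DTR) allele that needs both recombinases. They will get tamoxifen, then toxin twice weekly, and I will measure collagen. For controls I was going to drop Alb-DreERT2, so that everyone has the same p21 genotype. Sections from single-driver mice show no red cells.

I would change the control to Alb-DreERT2 plus DTR, given both tamoxifen and toxin. After Dre acts, most hepatocytes have just one stop protecting them. If it leaks slightly, weeks of toxin could scar the liver regardless of p21. Your proposed controls would be spared, so you would attribute that scarring to losing your target cells and could underestimate a benefit.

1. List the cells each driver alone leaves behind one stop. Off-target killing is roughly population size × fraction recombined × probability of lethal leak. Without leak measurements, suspect the largest population, which here is the hepatocytes.

2. If space allows, breed both single-driver DTR genotypes and mice with both drivers but no DTR. If you can afford only one, keep the Alb-DreERT2;DTR littermates, and report that the p21 knock-in and Cre effects are unmatched.

3. Put every group on the same tamoxifen, toxin and CCl4 schedule. Leaving out tamoxifen keeps both stops intact, and leaving out toxin lets leaky cells survive, so either omission conceals the problem.

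4. Score collagen by zone as well as overall. CCl4 mainly injures pericentral zone 3. Extra periportal or midlobular fibrosis found only in mice carrying both Alb-DreERT2 and DTR suggests an artifact.

5. Before the main experiment, run the full schedule in Alb-DreERT2;DTR mice without CCl4, with and without toxin. Measure ALT, cell death and collagen. Your dark sections cannot replace this pilot, because very little receptor can make a cell sensitive.

6. Use the pilot to choose the shortest course that depletes your target with little background injury. Revalidate before going beyond four weeks, as you propose to do. Change systems if the background approaches the effect you expect.

The evidence here is thin, and read-through is a proposed explanation. Any damage may be very mild at four weeks, but you need your own pilot to judge six.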